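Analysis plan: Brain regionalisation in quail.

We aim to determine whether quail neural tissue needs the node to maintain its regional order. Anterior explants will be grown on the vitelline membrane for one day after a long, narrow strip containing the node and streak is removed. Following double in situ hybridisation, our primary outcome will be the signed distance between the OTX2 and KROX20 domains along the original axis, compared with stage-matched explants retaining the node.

The missing strip leaves a gap behind the developing brain. In loosely confined chick explants, the neural halves collide and protrude into it, which could flip our distance's sign mechanically.

We will therefore clear yolk and saline, press the cut edges together, and burn a close, complete barrier into the surrounding membrane at about 250°C. Controls will be equally confined. The primary analysis will use healed explants, with closure failures reported separately. Because this approach rests on chick examples, pilot time-lapse recordings will check that quail explants heal and retain their orientation.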